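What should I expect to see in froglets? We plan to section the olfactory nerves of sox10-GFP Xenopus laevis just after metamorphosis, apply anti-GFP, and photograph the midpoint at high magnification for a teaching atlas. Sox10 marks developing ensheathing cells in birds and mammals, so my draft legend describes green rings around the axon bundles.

That legend predicts a transgene's pattern in one animal from a gene's pattern in others. Either link can break, and unlabelled structures are then easily mistaken for missing ones.

I suspect you may get dots where you expect rings, which would wrongly suggest bare bundles. In larvae at stages 48–52, this reporter can show only a few round cells of unknown identity, mostly at the surface, despite anti-GFP. Vimentin reveals the fusiform wrapping cells, some 300 across the nerve's full depth. With no known cause and mixed findings between labs, I can't say whether froglets behave likewise.

Before writing the legend, co-stain a pilot nerve for vimentin, starting at 1:250 for two nights at 4°C, with nuclear and axonal labels. Examine anterior, middle and posterior cross-sections. If the rings contain vimentin but no GFP, illustrate the sheath with vimentin and caption the others "sox10-GFP-positive cells".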